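Staining for SNCG and PROX1 is meant to identify ganglion and horizontal neurons in the retina. In human retinal organoids lacking the tumour suppressor RB1, however, dividing cone precursors make these proteins too. The neurons then seem to be multiplying even as their share of the tissue falls.

Similarly, a fluorescent reporter for zebrafish pacemaker cells also marks cells of the heart's outer covering. In one double mutant these gather on and in the atrial wall, so a heart that has lost its pacemaker appears to have an enlarged one. Both labels were carried into a new genetic setting, where they picked out additional cells.

**Worked case**

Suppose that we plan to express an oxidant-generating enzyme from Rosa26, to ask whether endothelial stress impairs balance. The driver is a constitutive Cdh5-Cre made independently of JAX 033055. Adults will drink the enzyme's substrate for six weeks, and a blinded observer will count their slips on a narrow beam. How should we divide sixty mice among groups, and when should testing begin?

Any allocation assumes that the driver selects only the cells it is named for. Cre corresponds to the stain or reporter, and the candidates for the additional cells are sensory neurons. JAX 033055 recombines in nearly all dorsal root and nodose neurons, although it spares sympathetic stellate neurons. An independent line may differ, but if it behaves alike, direct neuronal injury could be reported as vascular ataxia, however many mice were tested.

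Unlike the retinal cells, these neurons need not still express the marker. The promoter probably acts briefly in the embryo, and excision is permanent, so staining adults for Cdh5 settles nothing.

Schedule histology before behaviour. Section dorsal root ganglia from several untreated adults, stain for NeuN and CD31, and count the neurons carrying the enzyme, with vessels as the positive control. Then divide the sixty among four groups: the same allele under Cdh5-Cre or Tie2-Cre (JAX 008863), which spares dorsal root neurons, and Cre-negative littermates for each. Confirm endothelial activity with both drivers. Slipping that appears only when neurons are recombined implicates them, although vessels may still contribute.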